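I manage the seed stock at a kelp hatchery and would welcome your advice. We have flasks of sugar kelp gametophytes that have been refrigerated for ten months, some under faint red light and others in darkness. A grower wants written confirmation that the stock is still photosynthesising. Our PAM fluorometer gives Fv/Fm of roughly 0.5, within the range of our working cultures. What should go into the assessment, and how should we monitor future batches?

Hold the confirmation until you have measured electron transport with a rapid light curve. Fv/Fm tells you how efficient the photosystem II that still fluoresces could be. In long-stored algae it can resemble that of active material even when no electron flow is detectable under light. I cannot say how often this happens in kelp, but the following will show whether it has in yours.

1. Keep a subsample from each flask dark for a standard time, five minutes at minimum, and record (Fm − Fo)/Fm.
2. Leave it in place and apply nine successively brighter steps lasting 20 seconds apiece. Set the range by finding what saturates your working cultures, as these shade-grown filaments need relatively little light.
3. Convert each step to a yield, Y = (Fm′ − F)/Fm′, where F is fluorescence in the light and Fm′ is the flash-induced maximum. With irradiance E, relative transport is rETR = 0.5 × Y × E. The 0.5 assumes an even split between photosystems.
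4. Fit responding samples to rETR = E/(aE² + bE + c), whose maximum is 1/(b + 2√(ac)). Compare this with pre-storage values if you have any. For flat responses, test filtered medium and a working culture before reporting transport as undetectable.
5. Under the microscope, tally brown and colourless cells, and look for collapse and chytrids. Brown filaments alone do not earn a pass.

Confirm activity only for flasks with measurable transport, and compare the photophysiology of your storage regimes only when it is present. If the grower needs a statement today, write: "The stock retains variable fluorescence, but active photosynthesis has not been established."

Keep any unresponsive flasks, since they could be dormant. Move them to normal growing conditions and follow their curves for a week or longer. For future batches, do all five steps before storage and at each inspection, starting weekly.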